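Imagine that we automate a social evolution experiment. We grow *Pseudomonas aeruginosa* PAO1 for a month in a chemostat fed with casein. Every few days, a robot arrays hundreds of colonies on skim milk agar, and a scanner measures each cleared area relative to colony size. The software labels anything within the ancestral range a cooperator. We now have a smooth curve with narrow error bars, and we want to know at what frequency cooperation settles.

The feed is casein, and living on it takes more than the enzyme our scanner sees. LasB cuts the protein and makes the halo. The secreted aminopeptidase PaAP then trims the fragments. A cell that loses RpoS still clears milk, but leaves the trimming to its neighbors. Such cheats can amount to roughly a quarter of a population, and sharper imaging will never reveal them.

So give the robot another plate. It contains M9 without ammonium, 0.5% sodium pyruvate, and 0.5% N-acetyl-L-glutamate as the lone nitrogen source. Pin every isolate, along with wild-type, lasR and rpoS controls, and scan after 24 hours at 37°C. A colony that clears milk but barely grows here moves provisionally into the cheater column.

Then audit every class, including the one labeled cooperators. The evidence for this proxy comes from a few serially transferred lines, so our chemostat needs its own check. Grow representatives on casein for 24 hours, both alone and, marked, at 1:99 with a cooperator matched for psdR, a gene affecting peptide uptake. Calculate m = ln(final CFU/initial CFU)/time. A cheater has a low m alone, yet a higher m than its partner in the mixture.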